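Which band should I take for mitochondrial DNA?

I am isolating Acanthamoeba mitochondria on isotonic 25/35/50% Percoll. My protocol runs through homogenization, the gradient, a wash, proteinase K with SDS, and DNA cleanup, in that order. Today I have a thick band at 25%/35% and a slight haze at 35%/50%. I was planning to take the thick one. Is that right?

Best answer: Yes, take the thick band. You would have reason to look lower if intact mitochondria had met protease before the spin. That can send them to 35%/50%, probably because light membranes stuck to them come loose. Your proteinase K goes in after collection, so it cannot have affected where anything settled.

Pull about 2 mL from 25%/35%, mix it with 12 mL of isotonic buffer, and centrifuge for 10 minutes at 15,000 g. Then lyse the pellet and extract your DNA as planned.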